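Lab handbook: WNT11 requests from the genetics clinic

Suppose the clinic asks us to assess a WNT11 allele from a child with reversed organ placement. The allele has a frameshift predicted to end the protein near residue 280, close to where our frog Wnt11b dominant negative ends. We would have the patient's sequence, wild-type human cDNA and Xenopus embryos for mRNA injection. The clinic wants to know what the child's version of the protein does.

Build the patient's exact variant and run the ordinary functional assay. Choosing an endpoint matters when designing an inhibitor: in Xenopus injected with mRNA, human WNT11 inhibits better at 271 residues than at 283, while frog Wnt11b does better at 282 than at 270. Here the allele fixes the endpoint, so there is no length to optimize.

1. Reproduce the complete predicted coding sequence, including every residue introduced by the frameshift. The ending can affect function. In these embryos, a 283-residue human protein is weakly active with its native ending and almost inactive with one frameshifted ending.

2. Sequence the clone and transcribe it alongside wild-type WNT11. Leave both untagged, so that the patient's change is the only difference.

3. Set up variant, wild-type, injection-control and frog dominant-negative groups from the same clutch. The last three show what excess signaling, handling and inhibition look like in those siblings.

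4. At the 4–8 cell stage, place about 7–8 nl of mRNA at 70 ng/µl into each side, targeting dorsal mesoderm. Equal doses make the groups comparable.

5. Fix at stages 30–32 and record the laterality marker pitx2c as left, right, bilateral or absent. We use it because body malformations and lowered β-catenin reporter activity arise with both full-length and shortened human WNT11.

6. Interpret the variant against the controls. Mainly bilateral expression, as with wild type, points to retained signaling. An increase in absent expression, as with the frog reagent, points to inhibition. Normal left-sided expression indicates little activity at this dose. Length alone cannot tell you which of these to expect.

7. Describe the allele by its behavior in this assay. A weak or inactive protein is a legitimate answer to the clinic's question, and a trimmed one would be a protein the child does not carry. Send the report on the exact variant.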